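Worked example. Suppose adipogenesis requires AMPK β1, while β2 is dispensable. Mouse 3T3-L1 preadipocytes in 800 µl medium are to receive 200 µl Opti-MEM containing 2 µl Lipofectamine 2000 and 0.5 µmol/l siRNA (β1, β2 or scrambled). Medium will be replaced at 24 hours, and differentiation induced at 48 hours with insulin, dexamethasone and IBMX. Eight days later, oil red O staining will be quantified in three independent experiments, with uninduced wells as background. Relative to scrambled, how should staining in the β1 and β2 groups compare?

Let's start with the dose. We dilute 200 µl of 0.5 µmol/l siRNA into a final millilitre, giving 100 nmol/l, which is ample. We are also transfecting preadipocytes, which accept lipid reagents more readily than mature adipocytes.

Could each siRNA lower the other isoform? The proteins are related, but efficient silencing needs a close nucleotide match, and the two transcripts differ enough to be targeted separately. To change our pattern, the β2 siRNA would have to remove enough β1 to limit differentiation. That is unlikely with isoform-specific sequences, and a blot for both at induction would confirm it.

Next we might worry that knockdown fades before staining, ten days after transfection. It probably will fade, but it should be strongest around induction and over the next couple of days, when clonal expansion and the PPARγ and C/EBPα programme begin. Cells that miss that window are unlikely to catch up fully.

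After subtracting the uninduced background, we therefore expect clearly less oil red O with β1 siRNA and about the same staining as scrambled with β2 siRNA. Some staining should remain in the β1 wells because knockdown is incomplete.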